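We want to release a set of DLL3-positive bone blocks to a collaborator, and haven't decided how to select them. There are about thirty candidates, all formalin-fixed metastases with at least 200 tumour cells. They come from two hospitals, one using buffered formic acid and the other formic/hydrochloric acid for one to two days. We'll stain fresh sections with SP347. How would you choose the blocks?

Begin with the fact that some of these specimens go through much harsher chemistry than the assay normally meets. People tend to trust whatever signal is visible after such treatment, reasoning that damage only takes things away. But damage can also make a test respond where there is nothing to find.

Your second hospital's blocks carry that risk. If you select everything brown, your collaborator may receive negative tumours labelled positive, and your routine run controls will look perfect.

After 24–48 hours in formic/hydrochloric acid, DLL3-negative cells can acquire membranous SP347 staining, while true expression grows fainter. The mechanism is unproven and the evidence comes from few cell lines, but it is enough to withhold a positive call.

Confirm the decalcifier and exposure time for each block, then have the cytoplasm and membranes assessed separately. Release blocks with convincing granular cytoplasmic staining, whether or not membranes also stain. Hold back strong-acid blocks with membranous staining alone, even if it covers the whole tumour, and label them "indeterminate, possible decalcification artefact". Don't mark them negative, since real signal may have been erased. Restaining won't help, so resolve them with undecalcified or validated, gently decalcified tumour, ideally from the same lesion.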